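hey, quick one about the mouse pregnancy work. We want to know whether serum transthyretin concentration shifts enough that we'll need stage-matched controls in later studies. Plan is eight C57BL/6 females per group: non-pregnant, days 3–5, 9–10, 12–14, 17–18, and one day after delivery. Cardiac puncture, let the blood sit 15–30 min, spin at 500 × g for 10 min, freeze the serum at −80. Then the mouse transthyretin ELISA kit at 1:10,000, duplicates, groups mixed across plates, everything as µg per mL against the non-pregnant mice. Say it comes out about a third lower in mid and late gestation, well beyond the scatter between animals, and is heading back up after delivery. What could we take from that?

Plasma volume expands in pregnancy, so some or even all of that drop could be dilution, shared with proteins like albumin. That would matter if you were claiming specific regulation of transthyretin. But you're asking whether the concentration shifts, and a third less per mL would skew a later comparison whatever caused it. With groups mixed across plates and a difference well beyond the animal scatter, I'd believe it.

You could say that serum transthyretin concentration falls by about a third in mid and late gestation and starts recovering after delivery. So yes, use stage-matched controls in the later studies, including for the early postpartum mice.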